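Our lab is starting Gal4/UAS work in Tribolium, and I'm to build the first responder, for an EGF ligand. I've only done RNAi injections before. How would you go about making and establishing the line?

Use a piggyBac responder with UAS sites upstream of the Tribolium hsp68 basal promoter, as Drosophila pUAST-type promoters work poorly in beetles. The Bucher lab developed this system, so ask them for the vector and a tested driver. Choose a 3xP3 eye marker in a different colour from your driver's. For a Spitz-type ligand, I'd build a secreted version, truncated before the transmembrane domain, because the precursor needs Star and Rhomboid. Use full length if you want normal processing.

Inject vermilion white embryos, whose unpigmented eyes make screening easy. Collect eggs for an hour or two, wash briefly in dilute bleach, and inject posteriorly within about four hours of laying, using 500 ng/µl construct and 300 ng/µl transposase helper, both endotoxin-free. Practise with dye, then aim for 500 to 1,000 eggs. Keep them humid at 30 to 32°C, lowering the humidity before hatching, and move larvae promptly to flour.

Sex survivors as pupae, cross each to two or three uninjected mates, and screen the offspring for fluorescent eyes. Keep three to five independent lines, since position affects both strength and leakiness. Outcross, look for 50% transmission to indicate a single insertion, map by inverse PCR, and then make homozygotes. Allow about six months.

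Test induction by in situ hybridisation and phospho-ERK staining. Maintain driver and responder separately, as ectopic EGF signalling may well be lethal.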